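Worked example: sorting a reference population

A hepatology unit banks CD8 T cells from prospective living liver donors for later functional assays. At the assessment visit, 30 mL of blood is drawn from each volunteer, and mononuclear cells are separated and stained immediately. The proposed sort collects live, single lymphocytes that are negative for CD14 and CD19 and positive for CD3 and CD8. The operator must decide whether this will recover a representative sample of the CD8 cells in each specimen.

The proposed sort is appropriate. CD14 exclusion biases recovery from liver tissue, where strongly functional CD8 T cells can acquire the marker through myeloid contact. Such material needs CD14 recorded separately and the positive fraction checked locally, since its reported size differs among laboratories. These volunteers, however, supply freshly drawn blood, in which that subset is scarce. The exclusion removes monocytes while sacrificing very few T cells. Run the sort as designed, confirm purity on a small aliquot, and bank the cells.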